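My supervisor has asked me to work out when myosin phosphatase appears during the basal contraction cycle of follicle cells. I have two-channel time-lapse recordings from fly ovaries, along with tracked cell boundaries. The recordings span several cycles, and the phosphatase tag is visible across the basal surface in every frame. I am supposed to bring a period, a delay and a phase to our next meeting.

The boundaries make it tempting to average each cell, but that only tells me how much phosphatase is in the plane. This enzyme gathers toward myosin during a pulse with little change in its basal total. I would be summing a brightening patch and its fading surroundings, and could wrongly report no rhythm.

Could I just erode the boundaries? Suppose the patch takes up fraction p of the cell, borrows uniformly from elsewhere, and lies within a mask of fraction f. I keep p(1 − f)/[f(1 − p)] of its swing. Even at f = 0.6, a patch with p = 0.1 leaves me about 7%. My region has to fit within the patch.

First I'll stabilize each cell on its centroid and average myosin across the recording. I'll set a little square on the strongest medial accumulation, inside the half-maximum line and off the junctions. The phosphatase image gets no say in this. The square then stays put in the cell's frame, since chasing bright pixels can invent correlations. Only a traveling pulse would justify a moving region.

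Nobody has established the right size. I'll vary it in a few cells, settle on the smallest with a steady delay, and size the rest by that rule.

Next I'll collect four traces per cell, covering both channels in the square and in the full boundary. Each gets corrected for bleaching and divided by its own mean. My period is the first nonzero-lag peak in the local autocorrelation. My delay is the τ at which corr[myosin(t), phosphatase(t + τ)] is highest, positive if phosphatase is late. My phase is 360° × delay / period.

Then I'll analyze the full-boundary traces identically and show both together. A local rhythm over a flat total would indicate redistribution, while rhythms in both would suggest recruitment.

Before trusting redistribution, I want to see the periphery dip during pulses and the amplitude shrink in bigger squares. I'll also request inert fluorophore movies to test for contraction and focus effects, and antibody staining across pulse stages to see whether native protein matches the tag.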